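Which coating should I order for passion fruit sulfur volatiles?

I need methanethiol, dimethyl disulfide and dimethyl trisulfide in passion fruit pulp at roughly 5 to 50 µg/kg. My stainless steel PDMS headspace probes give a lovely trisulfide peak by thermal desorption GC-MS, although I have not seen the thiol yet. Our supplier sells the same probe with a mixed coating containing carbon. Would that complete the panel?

A strong trisulfide peak with no thiol can originate in the sampling itself. The suspected, unproven route is methanethiol oxidizing on steel. The carbon version keeps that core and can miss the thiol too, while giving up some PDMS volume.

I would buy thin-film SPME devices and glass-jacketed PDMS stir bars instead. Use one of each per vial, as a second bar is unlikely to help.

After conditioning, hang them at a consistent height over 3 g of pulp and internal standard in a sealed 20 mL vial. Leave everything still for 150 minutes at 40 °C. Put both into a single tube, desorb splitless up to 240 °C, and focus on Tenax TA at −10 °C. Heat the trap to 240 °C to inject onto a 60 m wax column.

Not every lab sees the same advantage, so try both samplers on pulp containing about 10 µg/kg of added methanethiol and no added sulfides. You want a thiol peak without polysulfide growth. Then calibrate in pulp, and back up any claim below 5 µg/kg with spikes.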